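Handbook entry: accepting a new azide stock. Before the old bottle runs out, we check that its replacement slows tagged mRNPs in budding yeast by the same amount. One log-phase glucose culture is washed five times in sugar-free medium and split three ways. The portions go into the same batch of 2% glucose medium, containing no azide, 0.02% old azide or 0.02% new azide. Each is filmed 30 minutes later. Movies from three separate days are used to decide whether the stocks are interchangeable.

Compare the stocks directly. Equal azide doses become misleading when one is added straight to a growing culture and the other follows a sugar-free wash. Direct addition can cause about twice the slowing, possibly because it acidifies the cytosol more. Here, both stocks meet cells from the same wash in the same medium, so delivery cannot create a difference.

1. Track all movies with identical settings, so that the analysis treats both stocks alike.
2. Calculate the ensemble mean square displacement for each sample and take its slope over the first ten lags as K. Short lags have the most observations behind them.
3. Calculate slowing as 1 − K(azide)/K(no azide) within each day. This accounts for daily changes in baseline mobility.
4. Subtract the old stock's slowing from the new stock's for each day, because the samples are paired.
5. Accept the new stock if the differences and their uncertainty fall within the lab's usual tolerance. This check makes no claim about why particles slow, so it needs no additional treatments.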